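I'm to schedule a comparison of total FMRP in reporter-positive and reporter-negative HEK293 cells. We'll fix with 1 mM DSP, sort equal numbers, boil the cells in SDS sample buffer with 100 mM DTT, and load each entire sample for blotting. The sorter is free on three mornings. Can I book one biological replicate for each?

Crosslinking ahead of extraction makes me ask whether some target will be left undissolved, since every replicate would then read low. With mild detergent and a clearing spin, this dose loses most of an FMRP fragment, probably as linked networks. That workflow would need a day for titrating around 10 µM.

Such a loss depends on the links surviving extraction and the insoluble part being discarded. DSP has a disulfide in its spacer, though, and boiling in DTT cleaves it, while SDS takes the assemblies apart. Everything then goes on the gel, so FMRP is counted whatever it was attached to.

I'll keep the conventional 1 mM and book all three mornings, using an independent culture for each.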